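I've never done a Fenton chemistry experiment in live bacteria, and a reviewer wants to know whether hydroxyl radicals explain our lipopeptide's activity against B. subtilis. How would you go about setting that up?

I'd test whether suppressing Fenton chemistry reduces killing, using colony counts as the main readout and a radical probe to check the suppression. Since many lipopeptides kill through the membrane, a well-controlled negative result is a likely and acceptable answer.

Grow B. subtilis to an OD600 of about 0.3, so spores don't confuse the counts, and pick a dose that kills two to three logs in an hour. Pretreat separate aliquots for 10 to 15 minutes with 2,2′-dipyridyl (start at 250 to 500 µM) to bind iron, or thiourea (50 to 100 mM) as a scavenger. Pilot both alone and lower the dose if viability falls. Then add lipopeptide and plate at 0, 15, 30 and 60 minutes, using three independent cultures. Include solvent and additive-only tubes, plus peroxide (titrate from 1 to 10 mM) with and without each additive to show that the reagents work. Keep cultures shaking and plate promptly, because B. subtilis can lyse when left without aeration.

Both additives can protect simply by slowing growth, so back them up with genetics. Compare the parent with katA and mrgA mutants, which have weakened peroxide defence and iron sequestration respectively, and are available from the Bacillus Genetic Stock Center. If strains would take too long, measure katA and mrgA induction by qPCR after 10 minutes at a sublethal dose, though that shows peroxide stress rather than cause of death. Anaerobic killing is a useful cross-check, but supply nitrate and interpret it cautiously, because it changes this organism's physiology so much.

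For the probe, use 5 µM hydroxyphenyl fluorescein (HPF) by flow cytometry, with unstained treated cells and a parallel propidium iodide time course. Treat it as supporting evidence, since leaky membranes alter dye loading. Include lipopeptide with and without each additive. In E. coli, dipyridyl that is harmless alone can increase radicals and killing with a membrane-active compound. That varies by compound and may not apply to B. subtilis, so check that your signal falls.

Rescue by both additives together with more sensitive mutants would justify saying that iron-dependent oxidative damage contributes. If killing is unchanged while the additives return HPF to baseline in lipopeptide-treated cells, tell the reviewer that hydroxyl radicals are unlikely to be a major cause under these conditions. If the signal persists or rises, lack of rescue is inconclusive even with a working peroxide control, so rely on the mutants and anaerobic comparison.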